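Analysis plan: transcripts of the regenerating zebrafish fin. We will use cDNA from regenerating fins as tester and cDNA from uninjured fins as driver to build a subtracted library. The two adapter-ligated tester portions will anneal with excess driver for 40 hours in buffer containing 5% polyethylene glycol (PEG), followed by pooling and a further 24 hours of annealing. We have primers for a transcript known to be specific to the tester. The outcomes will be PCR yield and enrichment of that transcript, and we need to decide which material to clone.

We will divide the pooled reaction and raise PEG in one half. The reason comes from suppression subtractive hybridization of embryonic stem cell cDNA, where a first step longer than about 18 hours leaves nothing amplifiable if PEG remains at 5%. In that system, going to 15% for the second step allows amplification after 45 hours and improves enrichment of a transcript missing from the driver more than tenfold. Running our 40-hour schedule only at 5% could therefore cost us the entire library. The time limit is not established for fin cDNA, so the comparison will guide our choice.

1. Pool the portions without further denaturation, and split the pool equally.
2. Give one half 0.25 volumes of 55% PEG, bringing it to 15%.
3. Give the other half the same volume of an otherwise matching solution containing 5% PEG.
4. Anneal both for 24 hours, then dilute and amplify them identically.
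5. Compare yield and enrichment of the known transcript.

We will clone from the half that amplifies, and if both do, from the one with stronger enrichment.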